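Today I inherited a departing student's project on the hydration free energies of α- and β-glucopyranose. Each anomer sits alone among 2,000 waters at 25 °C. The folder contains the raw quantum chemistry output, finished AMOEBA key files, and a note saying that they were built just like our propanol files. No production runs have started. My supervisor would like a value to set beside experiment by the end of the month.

The mention of propanol worries me. That recipe normally takes hydroxyl oxygen quadrupoles down to 0.7, sometimes 0.6, which softens the lone-pair electrostatics. The correction belongs to small alcohols, and glucose would pay for it five times over. If I submit these files as they are, I could fall some 4–6 kcal/mol short of the commonly quoted −25.5.

So my first task is to find the unscaled multipoles and take ratios. Wherever an oxygen quadrupole shows 0.7, all its components get divided by 0.7. The hydrogens get no added scaling. The ring oxygen stays at full strength too, although it hardly matters.

Then I can launch three replicates per anomer. I will take the cost of removing electrostatics in vacuum, subtract the costs of removing electrostatics and van der Waals interactions in water, and report 0.36 ΔG(α) + 0.64 ΔG(β).

Since the experimental figure is shaky, I also want to see finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Hydration-shell structure is too insensitive to help. I will label the files for dilute use, as restoring the quadrupoles makes diffusion in syrups even less realistic.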